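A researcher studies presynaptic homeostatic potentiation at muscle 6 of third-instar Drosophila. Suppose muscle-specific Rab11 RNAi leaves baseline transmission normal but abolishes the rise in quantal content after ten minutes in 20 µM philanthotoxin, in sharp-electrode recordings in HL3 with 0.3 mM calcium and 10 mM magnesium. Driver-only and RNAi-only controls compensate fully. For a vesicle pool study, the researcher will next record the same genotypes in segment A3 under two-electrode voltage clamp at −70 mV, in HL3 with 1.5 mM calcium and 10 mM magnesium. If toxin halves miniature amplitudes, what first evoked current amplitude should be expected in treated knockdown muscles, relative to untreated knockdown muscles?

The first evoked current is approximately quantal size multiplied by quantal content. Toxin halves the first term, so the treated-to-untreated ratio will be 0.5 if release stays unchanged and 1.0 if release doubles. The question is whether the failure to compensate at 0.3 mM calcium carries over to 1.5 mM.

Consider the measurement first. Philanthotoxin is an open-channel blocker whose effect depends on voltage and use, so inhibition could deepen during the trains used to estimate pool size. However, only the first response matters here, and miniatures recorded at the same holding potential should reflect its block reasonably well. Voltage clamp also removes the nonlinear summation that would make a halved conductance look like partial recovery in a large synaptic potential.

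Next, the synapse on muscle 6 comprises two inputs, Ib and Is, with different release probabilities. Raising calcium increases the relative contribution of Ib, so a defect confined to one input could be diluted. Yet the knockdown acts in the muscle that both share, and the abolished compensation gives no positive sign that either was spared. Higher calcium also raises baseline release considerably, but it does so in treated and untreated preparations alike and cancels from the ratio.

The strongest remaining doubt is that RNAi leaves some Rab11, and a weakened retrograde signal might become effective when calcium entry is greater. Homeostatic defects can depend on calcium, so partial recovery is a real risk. Does anything stated exclude even full recovery? Restriction to muscle says where Rab11 acts, and normal baseline transmission says that ordinary release works. Neither distinguishes a signal that was never sent from potentiation that was triggered but cannot be expressed in low calcium. The block therefore cannot simply be carried over to a fivefold higher concentration.

The facts given take the argument no further, and the expected outcome rests only on a small body of experimental data from this synapse. When Rab11 or related endosomal genes are knocked down in muscle, compensation tends to be absent in low calcium yet present near physiological calcium. The mechanism is unknown, and the pattern does not hold for every homeostasis gene.

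Expect quantal content to roughly double, leaving the first evoked current in treated knockdown muscles close to that in untreated knockdown muscles. Since a pool study built on a persistent block risks losing its phenotype, first compare a small set of treated and untreated muscles at 1.5 mM, with controls alongside.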